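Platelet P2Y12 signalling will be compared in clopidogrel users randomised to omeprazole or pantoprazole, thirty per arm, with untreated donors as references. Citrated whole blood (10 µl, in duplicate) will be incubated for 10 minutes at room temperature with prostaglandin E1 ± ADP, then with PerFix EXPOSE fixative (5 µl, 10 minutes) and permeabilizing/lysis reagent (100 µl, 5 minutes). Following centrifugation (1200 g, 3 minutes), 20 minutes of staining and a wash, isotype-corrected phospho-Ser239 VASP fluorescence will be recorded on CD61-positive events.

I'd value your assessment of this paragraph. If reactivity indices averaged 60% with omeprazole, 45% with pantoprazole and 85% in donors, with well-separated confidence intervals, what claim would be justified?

Prostaglandin E1 raises VASP phosphorylation and ADP lowers it through P2Y12, so a higher index means less inhibition by clopidogrel.

I considered whether the lysis reagent could strip CD61 or erase phosphorylation differences. However, fixation comes first, and your results would themselves argue against serious damage. An 85% donor index requires identifiable platelets and a large preserved difference between paired tubes. Uniform signal loss would largely cancel in the ratio, and there is no evident reason for processing to affect one randomised arm differently.

The real limit is the comparator. Untreated donors show the uninhibited response, but without a clopidogrel-only arm you cannot show that pantoprazole has no effect.

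You could justifiably claim that clopidogrel users assigned to omeprazole had weaker P2Y12 inhibition than those assigned to pantoprazole, with a mean reactivity index 15 percentage points higher, while both groups remained inhibited relative to donors. This is consistent with omeprazole reducing clopidogrel activation through CYP2C19, although you haven't measured that mechanism or clinical events. In the paragraph, add the agonist concentrations, the sampling time after dosing and the index formula.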